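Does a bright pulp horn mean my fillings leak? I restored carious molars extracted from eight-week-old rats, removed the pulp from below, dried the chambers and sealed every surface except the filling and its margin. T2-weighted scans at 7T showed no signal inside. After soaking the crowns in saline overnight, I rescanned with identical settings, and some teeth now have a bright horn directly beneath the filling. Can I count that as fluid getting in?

Yes, compare each tooth with its dry scan and count new horn signal clearly above background noise as fluid entry. Bright horns are misleading when you are diagnosing pulpitis in living young rats, because healthy pulp there is already bright. Your chambers contain no pulp and started without signal, so that concern does not apply. Align the scans, confirm that the signal lies inside the chamber, and report the proportion of teeth affected. Include fully sealed teeth as the usual check that saline is not entering elsewhere.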